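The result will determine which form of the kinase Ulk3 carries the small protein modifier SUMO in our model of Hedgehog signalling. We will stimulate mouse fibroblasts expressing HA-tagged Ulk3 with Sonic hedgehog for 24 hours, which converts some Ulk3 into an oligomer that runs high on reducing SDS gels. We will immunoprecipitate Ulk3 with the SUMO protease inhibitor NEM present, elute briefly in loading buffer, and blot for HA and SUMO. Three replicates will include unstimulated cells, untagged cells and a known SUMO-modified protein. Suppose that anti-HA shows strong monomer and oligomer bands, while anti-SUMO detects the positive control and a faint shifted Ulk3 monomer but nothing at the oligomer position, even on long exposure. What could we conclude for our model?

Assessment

An empty position on the SUMO blot means that no detectable antibody bound there. To conclude that the oligomer lacks SUMO, the modifier would have to survive preparation, reach the membrane in sufficient quantity and be accessible had it been present.

Loss to proteases is unlikely, because NEM is included and the shifted monomer keeps its SUMO in the same sample. Poor recovery or transfer of a large species is also unlikely, because the oligomer gives a strong HA band. Sensitivity sets some limit, as the monomer signal is faint, but comparable amounts of Ulk3 and a long exposure should reveal an oligomer that was heavily modified, provided the antibody could reach it.

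That condition is doubtful. A species that remains oligomeric in SDS and reducing agent is either covalently linked or incompletely unfolded, and brief elution may leave a tight assembly intact. SUMO could be buried inside, particularly if it helps hold the subunits together, while a flexible HA tag remains exposed. The positive control and shifted monomer show only that the antibody recognizes SUMO on ordinary denatured proteins. The faint monomer could even be material released from a heavily modified oligomer. Opposite models therefore predict the same blot, and replication would not separate them.

The result supports SUMO modification of some Ulk3 that migrates as a monomer, assuming the band is absent from untagged cells, but it leaves the oligomer's status open. Masking is a credible risk, though far from certain, and the model should not yet restrict SUMO to the monomer. The deciding step is to split the immunoprecipitate and compare brief elution with progressively harsher denaturation, such as longer heating in SDS or treatment with urea, using HA to confirm that the oligomer dissociates. A rise in SUMO-modified Ulk3 as the oligomer disappears would place SUMO within it, whereas release of only unmodified Ulk3 would support the monomer assignment.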